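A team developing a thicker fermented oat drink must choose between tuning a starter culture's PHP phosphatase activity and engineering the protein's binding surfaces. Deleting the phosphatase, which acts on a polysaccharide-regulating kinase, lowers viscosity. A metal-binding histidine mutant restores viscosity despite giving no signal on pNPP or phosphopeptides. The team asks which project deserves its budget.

The choice depends on whether viscosity requires catalysis. Rescue can come from protein presence or from remaining activity on the kinase. Artificial substrates cannot exclude the latter, since a histidine mutant may fail on them yet reach the wild-type endpoint on kinase. How often is unknown.

Therefore, before spending, find a mutant, preferably at the catalytic arginine, whose phosphotyrosine-to-kinase immunoblot ratio matches the no-enzyme control after long incubation while wild type's falls. Complement with it, checking folding and abundance. Failure favors tuning activity. Rescue with hyperphosphorylated kinase favors investigating binding.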